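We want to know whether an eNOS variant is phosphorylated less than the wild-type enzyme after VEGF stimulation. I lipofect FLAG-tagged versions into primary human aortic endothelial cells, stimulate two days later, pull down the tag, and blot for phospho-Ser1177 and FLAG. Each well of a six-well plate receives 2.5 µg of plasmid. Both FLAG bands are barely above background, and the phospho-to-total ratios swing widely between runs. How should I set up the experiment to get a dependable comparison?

Raise expression first, because more replicates will do little for ratios of bands near background. In these cells, plasmid probably activates cGAS–STING and the kinases TBK1 and IKKε, producing an interferon response that suppresses the transgene. Temporary inhibition with MRT67307 should give about four- to fivefold more protein, whereas extra DNA helps inconsistently.

1. Seed about 200,000 cells per well to reach 80–90% confluence the next day. Use fully supplemented medium throughout.
2. Reduce DNA to 2.5 µg per million cells, which is 500 ng per well. Mix it with 1 µL P3000 in 250 µL Opti-MEM. Combine with 3.75 µL Lipofectamine 3000 in another 250 µL, and wait 10 minutes.
3. Add MRT67307 to 5 µM final concentration immediately before the complexes.
4. Rinse after 4 hours, or earlier if cells look stressed. The drug does not protect against prolonged exposure to complexes.
5. **Refeed with medium containing 5 µM MRT67307.** This is essential, since pretreatment or the first 4 hours alone will not work.
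6. At about 24 hours, wash and switch to drug-free medium. Expression persists, and longer treatment adds nothing.
7. At about 48 hours, stimulate with VEGF, pull down FLAG, and compare phospho-to-FLAG ratios within the blot's linear range.

Give wild type, variant and empty vector identical DNA and drug exposure. Beforehand, pilot zero to 5 µM inhibitor with 500 and 1,000 ng DNA, and choose the lowest doses that give adequate bands in healthy cells. Count FLAG-positive cells as well, since a blot cannot reveal the fraction transfected.

Pathway recovery after washout is inferred rather than directly established, and effects on viability are unquantified. Before interpreting the variant, check that tagged wild-type eNOS localizes normally and that endogenous eNOS responds to VEGF as it does in untreated cells.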